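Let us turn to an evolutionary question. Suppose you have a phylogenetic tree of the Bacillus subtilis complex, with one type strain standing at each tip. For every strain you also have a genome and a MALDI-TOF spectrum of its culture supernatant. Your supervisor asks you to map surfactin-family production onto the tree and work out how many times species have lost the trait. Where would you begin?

Begin with the scores at the tips, because each false absence can invent an evolutionary loss. A type strain may show no lipopeptide while others of its species make plenty. Nor will genomes settle it, since nonproducers can retain the cluster. So score individual strains chemically, add more isolates, and run a known producer beside them. And extract the cell surfaces! That is where pumilacidins mostly sit, while your supernatants commonly show bacillibactin. Accept a nondetection only after checking the control, strain identity, both fractions, and several media and times. Then return to your tree.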